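A small designed protein can keep its helices at nearly boiling temperature and still fail to bind its target. Possibly the helices are folded but wrongly arranged. Heat resistance cannot reveal that, so the designer has to measure binding itself.

Or take mice given donor gut bacteria after antibiotics. Total bacterial numbers rebound within days, even with no transfer, while a tube-fed donor community needs about a week to establish. In each case, an easy requirement is met while the one we care about remains unmet.

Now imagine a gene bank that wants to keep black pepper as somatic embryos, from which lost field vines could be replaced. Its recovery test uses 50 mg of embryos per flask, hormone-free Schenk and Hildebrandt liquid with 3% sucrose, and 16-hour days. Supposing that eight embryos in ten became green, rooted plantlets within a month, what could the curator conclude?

Notice that the test stops before the job is finished, and any such test is blind to failures that come afterwards. Our green plantlet is the folded protein, or the refilled gut. Living in soil is the demand it hasn't faced. The curator could conclude that the embryos convert, but reporting eighty percent recovery would overstate the collection's security.

No analogy will tell you the next part. In pepper, root quality and survival depend largely on the conversion sugar, though we aren't sure why. Sucrose leaves feeble taproots, and you should expect to lose about half, even with extra rooting on charcoal. Glucose gives stout ones, and almost all survive direct potting under controlled conditions. So keep sucrose for multiplication, but replace it entirely with 30 grams of glucose per litre for conversion. Pot at a month, cover for fifteen days, and report established plants per starting embryo.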